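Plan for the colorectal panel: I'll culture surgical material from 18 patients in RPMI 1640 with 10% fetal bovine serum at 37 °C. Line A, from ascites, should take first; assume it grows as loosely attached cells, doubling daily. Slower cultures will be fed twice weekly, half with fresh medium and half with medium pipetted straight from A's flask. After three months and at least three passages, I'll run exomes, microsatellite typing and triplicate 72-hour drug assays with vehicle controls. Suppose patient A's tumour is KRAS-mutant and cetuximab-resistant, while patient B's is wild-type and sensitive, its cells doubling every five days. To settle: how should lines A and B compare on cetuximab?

If B came out resistant despite clean vehicle controls and tight triplicates, the step to suspect would be the feeding. A grows loosely attached, so medium pipetted straight from its flask will carry live cells into B twice a week. Transfer is close to certain.

Very little is needed. A doubles five times for each doubling of B, gaining sixteenfold every five days. One A cell among a million B cells would draw level in roughly 25 days and dominate well before three months. Passaging would carry it along, and the culture would simply seem to have taken.

Vehicle controls cannot see this, and microsatellite typing used only for instability status could miss it. Comparing allele profiles or exomes across lines would expose it, but only after the original cultures were lost.

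As planned, expect A and “B” to be about equally cetuximab-resistant, with the same KRAS mutation and daily doubling, because both will be A. The other slow cultures face the same fate. Use fresh medium, or spin and 0.2 μm filter the conditioned medium, handle A separately, freeze early stocks and match each line's STR profile to its patient's tissue. Authentic B should then be more sensitive, though its slow growth warrants an assay longer than 72 hours.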